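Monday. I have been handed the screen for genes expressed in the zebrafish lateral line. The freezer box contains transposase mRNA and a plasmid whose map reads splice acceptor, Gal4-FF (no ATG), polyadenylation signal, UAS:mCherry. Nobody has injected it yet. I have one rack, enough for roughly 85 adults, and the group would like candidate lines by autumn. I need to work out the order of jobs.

What catches my eye is "no ATG" beside "FF". Every activator molecule will be fused to a trapped protein and made at that gene's natural level. That probably leaves attenuated Gal4 too feeble to light the reporter. If I simply inject and raise fish, I could spend months on a rack that yields nothing.

Presumably someone was worried about VP16 toxicity. But that is an overexpression problem, and it hasn't been evident with these fusions. I'll build a Gal4-VP16 version and treat it as my working vector.

The case against FF rests on just one backbone, so I'll put both into sibling embryos: 25 pg of DNA, with or without 25 pg of transposase mRNA. On day three I'll hold the camera settings fixed. I want darkness without transposase, and with it, red cells in nearly everyone and strong expression in about a quarter. If FF looks fainter, it gets no tanks.

The brightest quarter of the VP16 fish might give a dozen lines across all tissues. I'll cross founders to a green UAS tester and keep patterns showing both colors.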